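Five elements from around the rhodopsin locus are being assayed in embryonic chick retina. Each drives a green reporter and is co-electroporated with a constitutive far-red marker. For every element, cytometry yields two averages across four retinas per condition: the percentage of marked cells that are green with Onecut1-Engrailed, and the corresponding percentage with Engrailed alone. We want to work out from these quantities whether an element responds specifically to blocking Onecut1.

Divide each candidate's fold change by that of an unrelated cell type's enhancer, measured under both effectors. To see why, suppose the fusion multiplies baseline percentage B by a general factor G and a specific factor S. Then F = BGS/B = GS, so the Engrailed control leaves G in place. An enhancerless reporter has B near zero and cannot reliably reveal G. An active reference without specific regulation has S = 1, giving F(reference) = G. Hence S = F(candidate)/F(reference), which must clearly exceed 1 alongside a significant rise. Limited evidence puts G around 2 to 4; check that it is shared by using several references.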